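How do you know that your zero is zero? People running RNA interference screens take theirs from an RNA designed to silence nothing. Sometimes it lowers the reporter signal anyway, possibly through a short match to one of the cell's genes. Candidates that lower the signal just as much are then scored as leaving it alone.

Or take bacteria engineered to catch non-infectious particles by a surface protein. The blank is a particle without that protein. But it can stick nonspecifically more than the real one, probably through sugars, so subtracting it erases real capture. Both references generate the effect that they were meant to lack.

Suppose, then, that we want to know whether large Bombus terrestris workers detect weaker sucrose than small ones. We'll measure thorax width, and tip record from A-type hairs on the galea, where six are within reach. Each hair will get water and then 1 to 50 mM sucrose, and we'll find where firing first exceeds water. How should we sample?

Our zero is water, and like that control RNA, it moves the readout. It so happens that hairs 4–6, counting from the tip, respond to it more than hairs 1–3. And as with the particles, the blank probably carries more background than the sample, because even sugars that don't excite these hairs suppress water firing above about 10 mM. We would subtract too much, and might mistake a stronger water response for a duller sense of sweetness.

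Could we sort those spikes out? No, they can't be separated from the main sugar neuron's. Could we add position to the model? That removes a constant, and this isn't one. So record hairs 1, 2 and 3 in every bee, large or small. Confirm in a water pilot that they're the quietest in both size classes, and keep hairs 4–6 out of the threshold analysis.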